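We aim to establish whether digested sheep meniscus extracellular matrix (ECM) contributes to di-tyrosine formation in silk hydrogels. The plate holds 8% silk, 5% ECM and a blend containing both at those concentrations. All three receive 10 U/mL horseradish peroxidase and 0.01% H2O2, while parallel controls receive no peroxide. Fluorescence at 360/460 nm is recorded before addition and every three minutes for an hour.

A quick baseline subtraction could assign ECM negative crosslinking. Its background drops for roughly ten minutes during the reaction, more steeply with extra peroxide, and unreacted controls miss that loss. Since evidence on timing is sparse, we will locate the minimum in our own averaged, fully dosed ECM wells. Their gain will be F(t) − F(minimum) from then on, with the drop reported separately. Silk and blend gains will be F(t) − F(0). We will compare the blend with the summed component gains, without assuming additivity or treating an excess as proof of additional crosslinks.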